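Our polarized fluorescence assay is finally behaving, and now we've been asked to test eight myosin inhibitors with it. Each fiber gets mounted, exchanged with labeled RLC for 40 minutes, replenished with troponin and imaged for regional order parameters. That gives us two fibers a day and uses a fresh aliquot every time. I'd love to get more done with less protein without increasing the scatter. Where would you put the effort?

I'd put the effort into exchanging fibers in batches off the rig, then getting several conditions from each one. That saves both protein and rig time, and paired measurements should reduce your scatter.

Attach T-clips to six to eight fibers, pin them at your usual sarcomere length, and exchange them together in a covered 100 to 200 µL well. Match lengths because exchange in rigor can favor the less crowded region outside filament overlap. That bias varies between preparations and should affect brightness much more than order parameters, but check both across the A-band in your first batch.

Keep your current RLC concentration, temperature and timing, mix gently, and replenish troponin together too. Store the fibers in cold relaxing solution with DTT and protease inhibitors. Before committing, compare three or four with your usual preparation for brightness, order parameters and force, including some held overnight. If those match, one exchange covers two days.

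On each fiber, measure a vehicle baseline, inhibitor and washout in the same regions at fixed temperature and sarcomere length. Screen all eight at one near-saturating concentration, starting with three or four fibers each, and save cumulative dose curves for the interesting ones. Only share a fiber between compounds when washout restores baseline, since hydrophobic inhibitors can linger in both fiber and chamber. Match DMSO throughout and include a vehicle-only time course.

Spread each compound across exchange batches so that a batch difference can't pass for a drug effect. Also check each on an unlabeled fiber first. Blebbistatin, for example, fluoresces and is inactivated by blue light.

If batch exchange disappoints, keep exchanging on the rig in a 20 to 30 µL drop protected from evaporation, and freeze future aliquots to match. Reusing exchange solution is less attractive because displaced native RLC accumulates and dilutes your label. Myofibrils would use less protein still, but I'd only take on that revalidation for dozens of compounds.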